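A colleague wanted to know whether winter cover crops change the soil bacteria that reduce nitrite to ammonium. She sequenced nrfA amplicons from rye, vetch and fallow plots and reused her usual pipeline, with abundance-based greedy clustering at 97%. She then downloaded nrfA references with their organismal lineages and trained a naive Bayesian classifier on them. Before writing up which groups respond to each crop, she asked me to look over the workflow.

The change that matters most is to the reference labels. The nrfA gene has at least eighteen clades. One clade can span several phyla, and one taxon can appear in several clades. Her classifier therefore sees similar sequences under unrelated names and divergent sequences under the same name. Bootstrap votes scatter, and many OTUs are likely to stop at Bacteria. I recommended the following steps.

1. Assign each reference to a published clade, placing unlabeled ones on a protein tree with known members. Treat each gene copy separately, never go by the organism's name, and mark doubtful placements as unassigned.
2. Keep environmental clones that fall within clades, and pad their missing ranks. They may be her OTUs' closest relatives.
3. Prefix every rank with the clade, as in `CladeA_Bacteria;CladeA_Phylum;CladeA_Class;CladeA_Order;CladeA_Family;CladeA_Genus;`. Votes can then accumulate for a clade even when the phylum is uncertain.
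4. Recluster with OptiClust, starting at 97%. Greedy clustering can absorb distinct sequences into large OTUs, which may coarsen names and hide crop effects.
5. Classify the representatives with mothur's classify.seqs. A cutoff of 50 is a permissive start, and it refers to bootstrap support rather than identity.
6. Report each OTU's clade with its deepest supported taxon.
7. Run PERMANOVA on the full table, repeating the rarefaction about ten times to see whether the conclusions hold. Keeping only the most abundant OTUs can discard the differences she wants.

I added that more names do not guarantee correct names, and that evidence on accuracy is thin. She should classify against identical references with and without prefixes and compare the fractions assigned at each rank. She should also use held-out references to measure errors and choose the cutoff, and confirm her key OTUs on the tree.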